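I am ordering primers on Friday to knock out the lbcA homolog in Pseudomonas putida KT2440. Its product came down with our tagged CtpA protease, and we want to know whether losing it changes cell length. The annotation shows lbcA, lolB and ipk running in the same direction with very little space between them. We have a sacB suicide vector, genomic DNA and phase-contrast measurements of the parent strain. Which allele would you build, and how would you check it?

Build a marked replacement, with aacC1 reading toward lolB, and never excise it. The customary in-frame deletion is risky because lolB and ipk are essential, and preserving the frame does not preserve any promoter or RNA-stabilizing element inside lbcA. In P. aeruginosa, that design has proved unrecoverable at this locus, whereas gentamicin replacement works in the operon's direction only.

Amplify flanks of similar length, drawing the downstream boundary so that lolB keeps its ribosome-binding site and start codon, even where they overlap lbcA. Between the flanks, clone aacC1 with its promoter, omitting any trailing terminator. Select integrants, then resolve them on sucrose with gentamicin to remove wild-type revertants. Use PCR to verify both junctions and the absence of backbone and intact lbcA.

The cassette probably helps by driving the downstream genes, but that explanation is untested, and its application to P. putida is an inference. Measure lolB and ipk RNA against the parent. Because altered LolB levels could themselves affect shape, require lbcA alone on a plasmid to reverse any length change.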